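How can an enzyme seem to vanish while doing more work? I've been reading about ADAM10, a surface protease whose activity rises in apoptotic T cells just as staining with the antibody 11G2 collapses. The likely explanation is that a lipid on dying cells tips the recognised region against the membrane.

Mouse eggs offer a companion puzzle. Recovering from DNA damage without microtubules, they look well repaired by TUNEL, which tags breaks enzymatically, yet an assay on lysed cells still finds damage. Their disarranged chromosomes probably exclude the enzyme. In both cases, a change of shape seems to imitate a loss.

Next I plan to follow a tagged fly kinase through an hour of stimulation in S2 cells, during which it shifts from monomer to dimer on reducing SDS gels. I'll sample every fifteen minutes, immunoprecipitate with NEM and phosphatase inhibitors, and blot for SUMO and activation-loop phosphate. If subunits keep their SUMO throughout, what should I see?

My target also changes its physical arrangement over the very interval I'm measuring. If that closes off a binding site, signal will drop with no drop in amount. Dimerisation would be my equivalent of the tipped protease or the disarranged chromosome. I may therefore see SUMO fade from the monomer region without appearing in the dimer, which I could easily misread as stimulated removal.

SDS-resistant kinase dimers can hide SUMO on a blot while leaving the activation-loop phosphosite detectable, so that second antibody won't protect me. I need to release the subunits. I'll pilot incubations of 5–60 minutes at 95°C in reducing 2× SDS loading buffer, choosing the least that moves nearly all tag signal from dimer to monomer. Then I'll run each time point both routinely and dissociated. If SUMO really is retained, the dissociated series should show a steady band roughly 15–20 kDa above the unmodified kinase.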